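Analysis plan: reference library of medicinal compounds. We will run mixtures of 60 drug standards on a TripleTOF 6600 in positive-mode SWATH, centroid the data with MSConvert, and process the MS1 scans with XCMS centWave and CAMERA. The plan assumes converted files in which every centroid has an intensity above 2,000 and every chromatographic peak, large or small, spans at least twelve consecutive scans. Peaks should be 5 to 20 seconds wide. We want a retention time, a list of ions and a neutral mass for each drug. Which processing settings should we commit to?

We will keep centWave's default prefilter, `c(3, 100)`.

This setting deserves attention because it discards any mass trace without three scans above an intensity of 100. In TripleTOF SWATH data from standard mixtures, it ordinarily keeps most protonated ions while removing most adducts and fragments. The peak list then looks satisfactory, but CAMERA gives no neutral mass for half or more of the detected compounds. The remedy in that case is to disable it.

That loss requires traces that fail the rule, and our peaks cannot fail it. Each has at least twelve consecutive scans where three are required, and every centroid is more than twenty times the threshold. These intensities refer to the converted files, which are what XCMS reads, so any rescaling during conversion is already accounted for. Disabling the prefilter would rescue none of these peaks.

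Processing will proceed as follows.

1. Load the centroided files and select the MS1 scans.
2. Pick peaks with `CentWaveParam(ppm = 15, peakwidth = c(5, 20), snthresh = 6, prefilter = c(3, 100), mzdiff = 0.01)`.
3. Match each drug's expected [M+H]+ ion to the peak list and record its retention time.
4. In CAMERA, group co-eluting features with `groupFWHM`, mark isotopes with `findIsotopes`, refine the groups with `groupCorr`, and run `findAdducts` in positive mode.
5. Compare each inferred neutral mass with the monoisotopic mass of the standard.
6. Where a mass is missing, inspect the group. If peak-shape grouping has separated an adduct from its protonated ion, lower the correlation cutoff. If the ion is alone, retain it as a tentative [M+H]+ candidate and verify it against the mixture's composition.

We will report the ions, retention time and neutral mass of each drug, and process all mixtures with the default prefilter.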